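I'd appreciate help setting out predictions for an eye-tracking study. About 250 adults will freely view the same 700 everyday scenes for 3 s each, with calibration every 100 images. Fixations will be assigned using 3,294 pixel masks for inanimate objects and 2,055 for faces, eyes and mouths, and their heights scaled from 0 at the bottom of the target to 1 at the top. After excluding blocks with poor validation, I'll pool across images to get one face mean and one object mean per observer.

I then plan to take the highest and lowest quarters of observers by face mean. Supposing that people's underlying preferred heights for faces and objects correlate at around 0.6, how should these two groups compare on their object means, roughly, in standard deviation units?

For an approximately normal distribution, the highest and lowest quarters average 1.27 standard deviations above and below the mean. With a correlation of 0.6, their expected positions on the second trait are 0.6 times as far out, or about 0.76 standard deviations each way. This already allows for regression to the mean.

The first question is whether the measured means capture the underlying preferences, given how much fixation height varies between targets. Each observer supplies 35 minutes of viewing, or roughly 6,000 fixations, plausibly including a thousand or more in each category. With an illustrative scatter of 0.25 target heights, the standard error is about 0.008. Even if the true standard deviation between observers were only 0.03, reliability would be about 0.93, reducing the correlation to roughly 0.56. Repeated fixations on a target are not fully independent, but everyone sees the same scenes, so much of the variation due to targets is shared. Halving the predicted gap would require reliabilities near 0.5, which is unlikely with this much data.

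A vertical tracking offset could act in the other direction by shifting an observer's face and object means together. However, seven calibrations average down the errors specific to each block, and validation removes the worst blocks. Even a persistent offset contributing a tenth of the variance in both means would raise the correlation only to about 0.64. Signed validation errors provide a simple check, but nothing described suggests that this would dominate.

The quarter who look highest on faces should therefore average roughly 0.75 standard deviations above the overall object mean, and the lowest quarter roughly 0.75 below it. The predicted gap is about 1.5 standard deviations of the whole sample's object means, perhaps 1.4 after sampling noise. With about 62 observers per group, that should be a clear difference, although individuals in the two groups will still overlap.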